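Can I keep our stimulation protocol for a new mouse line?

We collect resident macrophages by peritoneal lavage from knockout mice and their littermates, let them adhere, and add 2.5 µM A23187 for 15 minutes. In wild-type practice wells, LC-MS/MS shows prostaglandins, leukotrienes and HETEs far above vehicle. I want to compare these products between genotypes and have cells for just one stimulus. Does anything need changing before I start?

Keep your protocol. The time to question ionophore is when you have mouse macrophages grown from bone marrow with M-CSF and then polarised. Those can respond so weakly to a short A23187 treatment that their biosynthetic capacity is understated. For them, the better single stimulus is sterile-filtered Staphylococcus aureus-conditioned medium, at 1% v/v for 3 hours, which tends to yield much more COX and 5-, 12- and 15-LOX product. That advice rests on limited, mixed evidence, so anyone adopting it should verify induction against a broth control.

Your cells come from the peritoneum, and ionophore is an effective trigger in peritoneal macrophages. Your practice wells also show that it raises the products you want.

Treat both genotypes side by side with 2.5 µM A23187 for 15 minutes at 37 °C in calcium-containing buffer, including solvent controls for each animal. Stop the reaction with ice-cold methanol containing deuterated standards and extract as usual. Then normalise to protein and compare sex-matched groups, counting each mouse as one replicate.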